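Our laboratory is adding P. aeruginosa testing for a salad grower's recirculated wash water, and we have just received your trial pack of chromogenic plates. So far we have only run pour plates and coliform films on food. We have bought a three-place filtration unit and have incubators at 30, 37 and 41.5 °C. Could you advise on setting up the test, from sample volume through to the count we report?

I would start by filtering 100, 10 and 1 mL of each sample through sterile 47 mm, 0.45 µm gridded cellulose ester membranes. Recirculated water varies widely, so add 0.1 mL (1 mL of a tenfold dilution) if it is dirty, and narrow the range after a few runs.

Collect 500 mL during production in a sterile bottle containing enough sodium thiosulfate for the grower's chlorine dose, as standard drinking water bottles may hold too little. For peracetic acid with peroxide, use catalase as well. Transport chilled and test the same day, ideally within 12 hours.

With sterile forceps, place each membrane grid upwards on the unit. For volumes of 10 mL or less, add about 20 mL of sterile diluent first to spread the cells. Filter, rinse the funnel with diluent, and roll the membrane onto the agar, still grid upwards, without trapping air. Use sterile funnels for each sample. If 100 mL clogs, split it between membranes and add the counts.

Incubate the plates inverted, taking the temperature, time and target colour from the pack insert, as these differ between formulations. Your 37 °C incubator suits a specified 36 ± 2 °C, typically with readings at 24 and 44 to 48 hours. Use 41.5 °C for membranes only if the insert allows it or you have validated it, since it suppresses background but can reduce recovery of stressed cells. Include a diluent blank, about 50 CFU of P. aeruginosa as a positive control, and E. coli as a negative.

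Count membranes with roughly 10 to 80 typical colonies, or the largest volume if counts are low. Salad carries many related pseudomonads, so subculture five colonies per sample and confirm by MALDI-TOF or PCR, sending them out if necessary. Oxidase and growth at 42 °C are useful screens.

If your plates are RAPID'P. aeruginosa agar, count brown-tinged colonies as typical too, since the insert's blue to blue-green can miss most of the target. For cheap confirmation, restreak picks directly onto the same agar for 18 to 24 hours at 41.5 °C and keep those that regrow blue, green or brown. Many lookalikes grow on the membrane but fail on the agar itself, while P. aeruginosa nearly always regrows. Wash water flora may behave differently, so check your first batches against MALDI-TOF or PCR, streaking each pick on non-selective agar too so that failures can be identified.

Report CFU per 100 mL as colonies × fraction confirmed × 100 ÷ mL filtered. For example, 40 colonies from 10 mL, with four of five confirmed, gives 320 CFU per 100 mL. With none, report not detected in the volume tested. Before issuing results, verify recovery using spiked wash water.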